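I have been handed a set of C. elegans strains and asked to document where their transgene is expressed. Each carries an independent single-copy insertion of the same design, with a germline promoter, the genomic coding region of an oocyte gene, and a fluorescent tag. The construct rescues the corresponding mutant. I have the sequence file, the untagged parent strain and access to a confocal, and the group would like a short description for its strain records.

I am tempted to take the promoter's range, narrow it by translational control, and write "oocytes". But the word "genomic" means the introns came along, and they could hold enhancers. A construct like this can also be expressed in the intestine, possibly through intronic GATA-factor sites. That mechanism is unconfirmed, and I don't know how frequent or bright the extra expression is, so I have to look.

I will begin with an inventory of all the native sequence. Then I will search both intron strands for sites of tissue-defining factors, particularly GATA factors. I should expect about 2Lp accidental matches, with L the summed intron length and p the chance of a match at one position for this base composition. A few hits would only give me a lead. My working prediction is oocytes, quite possibly intestine, and whatever else the scan suggests.

My likeliest mistake is seeing a glowing gut and waving it off as granules. I will therefore stage the parent strain alongside the insertions and image whole animals at the same settings, including an exposure long enough for dim tissues. I will subtract the parent's mean intestinal intensity and weigh the remainder against the parent's worm-to-worm variation. If it stands out, belongs to the tag's channel and recurs across insertions, I will record it as probably real.

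Should the origin matter, I will look for transgene RNA in the gut, since protein could be imported. Next would come mutated sites or synthetic introns at the same locus. Persistent signal would send me to the promoter, untranslated regions and insertion site.

For anyone needing strict germline expression, I will suggest cDNA with synthetic introns, checked the same way. My entry also needs two cautions. Rescue cannot assign a site of action until it survives removal of any extra expression, and only the endogenous product can show where the native gene is expressed.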